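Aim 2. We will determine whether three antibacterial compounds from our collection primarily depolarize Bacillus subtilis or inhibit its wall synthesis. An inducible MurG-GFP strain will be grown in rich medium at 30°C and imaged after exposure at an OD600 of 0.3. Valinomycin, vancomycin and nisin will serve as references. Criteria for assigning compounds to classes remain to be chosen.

Review: The aim depends on two mechanisms leaving different marks on one reporter. Yet a reporter that travels with membrane domains can be concentrated by damage quite unrelated to its enzymatic job, so the classes may share their most visible effect.

For MurG, the natural rule would be that dispersal means depolarization and clustering means wall inhibition. That rule would misfile your own valinomycin reference, and could inflate the number of wall inhibitors.

Please state that valinomycin clusters fluid domains, probably through MreB, and leaves MurG in large membrane foci. Since the lipid II binders also produce these, provisional classes should depend on the rest of the signal: small foci persisting as with valinomycin, vanishing as with vancomycin, or giving way to cytosolic fluorescence as with nisin. Score these at 10 and 30 minutes, at nonlytic doses reducing growth by 50–70%, with 300 mM KCl for valinomycin and its control.

The patterns represent only one drug per class. Make final assignments with DiSC3(5) plus GFP-MinD for depolarization, and with overlays of unclustered, membrane-bound GFP-MreB, taken 30 seconds apart, for wall arrest.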